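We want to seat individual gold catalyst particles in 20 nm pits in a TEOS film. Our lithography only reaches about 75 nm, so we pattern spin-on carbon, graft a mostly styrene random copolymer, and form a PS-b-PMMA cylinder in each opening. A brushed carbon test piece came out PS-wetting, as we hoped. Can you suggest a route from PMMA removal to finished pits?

Your test piece describes only the walls, so check the floor next. The same graft can leave TEOS preferring PMMA. Inside PS-wetting walls, that floor tends to pull down a PMMA layer of its own, and the PS joined to it seals off the cylinder's lower end. A light descum would never reach the oxide.

Spin lamellar PS-b-PMMA to 1.25 times its period on grafted and bare TEOS, alongside equivalent carbon pieces. Anneal them and look under an optical microscope. If grafted TEOS forms holes like bare oxide while grafted carbon forms islands, plan for a PS plug tens of nanometers deep.

Its exact depth depends on your template, fill and grafting, so take a TEM cross section after removing the PMMA. Run directional oxygen plasma for the measured residue thickness divided by the rate inside the pores, with some overetch, having checked that the mask can afford it. Then cut the pits with fluorocarbon plasma, strip, and measure their widths before adding gold. A properly cleared plug need not cost you the small diameter.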